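Artificial saliva is meant to carry a product extract onto cultured mouth cells while doing nothing itself. Yet even a salts-only recipe can sharply raise the inflammatory signal IL-8 in epithelial monolayers, for unknown reasons. Three-dimensional tissues show no consistent rise.

The compound PIR3.5 has a similar job, as the inactive partner of the kinase inhibitor IPA-3. Most leukaemia lines tolerate it fairly well, but in a susceptible line it can kill more cells than the inhibitor. Both controls look harmless in one culture and produce the measured effect in another.

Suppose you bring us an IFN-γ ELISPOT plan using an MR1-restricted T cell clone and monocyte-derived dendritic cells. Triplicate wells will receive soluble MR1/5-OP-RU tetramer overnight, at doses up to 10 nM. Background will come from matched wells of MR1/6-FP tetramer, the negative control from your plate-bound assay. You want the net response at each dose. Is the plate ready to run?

Your only baseline is a reagent borrowed from another format. Any activity it gains in the move will be deducted from the real response. Like saliva moved from tissue to monolayer, or PIR3.5 moved between lines, 6-FP tetramer is meeting different cells, and these can take it up. If it yields spots, your net curve will be too low and may seem to fall at the top.

MR1/6-FP that is silent on plastic can indeed activate a clone when given to dendritic cells at high concentrations. The cause is unknown and the evidence covers one clone, so we ask for a pilot first. Titrate both tetramers at matched concentrations, from well below 0.1 pM to 10 nM, with dendritic cells present. Take background from wells holding both cell types and no reagent, and plot 6-FP separately. Then book the main run at a dose where 5-OP-RU gives a clear, unsaturated response and 6-FP stays at background.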